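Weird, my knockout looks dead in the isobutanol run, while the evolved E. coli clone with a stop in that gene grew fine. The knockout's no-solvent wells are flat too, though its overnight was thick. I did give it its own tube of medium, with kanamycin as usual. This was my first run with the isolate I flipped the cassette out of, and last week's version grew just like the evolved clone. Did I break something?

You probably didn't break anything. Flipping out the cassette removed the kanamycin resistance, so the kanamycin in that tube would stop growth with or without isobutanol. Last week's version still had the cassette, which is why it grew. The thick overnight fits too, provided it was grown without kanamycin.

Rerun from a fresh overnight in antibiotic-free medium, using one batch for the knockout, evolved clone and parent, with the same starting OD and isobutanol concentrations as before. The deletion is chromosomal and needs no selection. Include last week's marked version if you have room, so you can see whether removing the cassette changes tolerance.

To confirm, patch the new isolate on plain LB and LB with 50 µg/mL kanamycin. It should grow only on the plain plate. If you used pCP20, add an ampicillin patch to check that the plasmid is gone, and run a flanking PCR for the scar if you haven't already.

If that thick overnight did contain kanamycin, check that you grew the right isolate and that the assay tube was made up correctly, then restreak for single colonies. Otherwise, just label the freezer stock as kanamycin sensitive so that habit doesn't catch the next person.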